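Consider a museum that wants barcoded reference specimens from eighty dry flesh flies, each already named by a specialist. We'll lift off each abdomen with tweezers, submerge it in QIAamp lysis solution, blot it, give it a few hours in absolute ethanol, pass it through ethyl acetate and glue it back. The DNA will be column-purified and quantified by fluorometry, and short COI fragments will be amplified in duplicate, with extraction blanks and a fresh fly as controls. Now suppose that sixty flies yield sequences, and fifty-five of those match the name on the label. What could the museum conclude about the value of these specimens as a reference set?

A reference specimen has to remain examinable, so I would first consider what the treatment does to the abdomen. Lysis solution and proteinase digest soft tissue, whereas the bristles and diagnostic genitalia are sclerotised cuticle, which routinely survives harsher clearing in potassium hydroxide. The checkerboard dusting comes from microscopic cuticular hairs over pigmented cuticle, so it won't dissolve. It can look dull if matted or greasy, but ethanol followed by ethyl acetate removes water and grease and helps the hairs dry free. You may lose an occasional bristle or see some discoloration, but undermining the set would take widespread loss of diagnostic structures, which is unlikely. A look at each abdomen during remounting will catch individual casualties.

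The other question is whether the sequences belong to these flies, since old extracts can be overtaken by fresh DNA or stray amplicons. That would tend to produce the same sequence under different labels, often that of your fresh control, or products in the blanks. It could explain an odd mismatch, but could hardly give fifty-five agreements with a specialist across a range of species.

Provided the blanks are clean and duplicates agree, the museum can conclude that it has fifty-five useful barcoded vouchers, each linking an expert determination to a sequence and a specimen that can be re-examined. That is 75% sequence recovery and about 92% agreement among those sequenced, or 69% of the original eighty. Record them as partial COI barcodes, noting any close relatives that share the fragment. Hold the five mismatches back while you compare them with the control sequence, check the database entries and ask the specialist to look again, because their labels may still be right. The twenty without sequences keep their value as morphological references.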